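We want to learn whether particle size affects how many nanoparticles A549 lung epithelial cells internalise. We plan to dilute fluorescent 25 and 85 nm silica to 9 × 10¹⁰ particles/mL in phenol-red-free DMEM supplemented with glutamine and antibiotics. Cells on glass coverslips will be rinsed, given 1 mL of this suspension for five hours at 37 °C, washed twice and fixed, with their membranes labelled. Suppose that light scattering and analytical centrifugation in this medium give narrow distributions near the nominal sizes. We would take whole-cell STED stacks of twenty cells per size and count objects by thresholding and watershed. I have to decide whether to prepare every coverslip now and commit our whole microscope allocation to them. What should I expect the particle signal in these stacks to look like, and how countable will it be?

My first thought is that well-dispersed particles should give separate spots, with some clusters in endosomes. But the sizing describes particles in medium alone, whereas mine will spend five hours with cells, without serum.

Could the salts aggregate them? The narrow distributions in this medium largely dispose of that. Could they be too small to count? STED can detect an isolated, bright 25 nm particle without resolving its diameter, although several in one vesicle will merge. That limits me to counting objects, which is tolerable if clusters are small.

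What I cannot dismiss is contact with the cells. Assuming the silica is unpassivated, it has no serum protein coat to weaken its adhesion to membranes. Cells also release proteins and mucins, which at low surface coverage can bridge particles together. The suspension could therefore pass both sizing tests and still agglomerate on the cells, where two washes would probably not dislodge it.

Would the membrane label rescue the count? It would help deep inside the cell, but A549 margins are thin and axial resolution is usually poorer than lateral. Bright surface deposits could spill into the apparent interior and swamp dim single particles. Watershed would split them arbitrarily, with different errors for each size, so an apparent size effect could come from segmentation alone.

I therefore expect large, bright, irregular agglomerates or patches covering much of the cell surface, with some internal spots that are hard to count reliably. This is an inference, and I put the chance that it spoils the comparison at about two in three.

I would not prepare everything or commit the allocation yet. I would first take one coverslip per size through the full exposure and analysis, alongside a pair in serum-containing medium with dispersion rechecked, and spend the remaining time on a condition that gives separable intracellular objects.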